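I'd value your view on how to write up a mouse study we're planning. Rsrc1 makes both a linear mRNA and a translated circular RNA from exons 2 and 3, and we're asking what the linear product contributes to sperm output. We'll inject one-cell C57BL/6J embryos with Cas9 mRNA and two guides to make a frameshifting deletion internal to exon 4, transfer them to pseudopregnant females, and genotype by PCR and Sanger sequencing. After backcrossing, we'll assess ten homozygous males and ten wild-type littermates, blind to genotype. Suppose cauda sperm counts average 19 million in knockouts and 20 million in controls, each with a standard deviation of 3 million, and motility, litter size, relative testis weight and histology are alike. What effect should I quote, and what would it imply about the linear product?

I'll start with the size of the difference, which is 1 million sperm, or 5% of the control mean. Its standard error is 3 times the square root of 2/10, about 1.34 million. With 18 degrees of freedom, the 95% margin is about 2.8 million, nearly three times the observed difference. Litter size adds little sensitivity because mice make sperm in considerable excess, but similar testis weight and histology support broadly normal production.

Could the edit also disturb the circle? Back-splicing of exons 2 and 3 depends mainly on their splice sites and flanking introns, which a deletion inside exon 4 leaves intact. Nonsense-mediated decay then acts on the linear message after the circle has been separated from it. Besides, to explain a normal phenotype, a change in the circle would have to offset a real effect of losing the linear product. I think that is unlikely.

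I also wonder whether enough linear function could survive. An early frameshift should trigger decay and remove the downstream protein sequence, so rescue would require a functional fragment or substantial frame-restoring splicing. Nothing here points to either. I would document the allele with testis RT-PCR and an immunoblot, measuring the back-splice junction in the same RNA.

I would quote a knockout-minus-control difference of −1 million sperm (95% confidence interval −3.8 to +1.8 million), or −5% (roughly −19% to +9%), with p about 0.47. I'd write that disrupting the linear product caused no detectable change in sperm count or the other reproductive measures. It appears dispensable for grossly normal sperm output and fertility under these conditions: a loss greater than about a fifth is disfavoured, although a smaller contribution remains possible. The result does not itself establish a function for the circle.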